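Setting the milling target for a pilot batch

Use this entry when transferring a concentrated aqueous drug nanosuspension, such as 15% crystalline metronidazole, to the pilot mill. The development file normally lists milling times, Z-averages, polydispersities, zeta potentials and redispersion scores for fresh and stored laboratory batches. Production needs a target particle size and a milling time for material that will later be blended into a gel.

1. Inspect fresh, undiluted, redispersed batches at 200× and 500× before setting targets, because acceptable sizing, charge and redispersion can conceal sparse needles.
2. Fail those with needles over 2 µm, since they have already recrystallised.
3. Reinspect the others after ten days sealed at room temperature and 40 °C. Warmth accelerates growth, and the finest, most soluble particles may fail first.
4. Base the target on needle-free batches, even if coarser. Evidence for general size cutoffs is thin, so confirm by microscopy in independent batches and the gel.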